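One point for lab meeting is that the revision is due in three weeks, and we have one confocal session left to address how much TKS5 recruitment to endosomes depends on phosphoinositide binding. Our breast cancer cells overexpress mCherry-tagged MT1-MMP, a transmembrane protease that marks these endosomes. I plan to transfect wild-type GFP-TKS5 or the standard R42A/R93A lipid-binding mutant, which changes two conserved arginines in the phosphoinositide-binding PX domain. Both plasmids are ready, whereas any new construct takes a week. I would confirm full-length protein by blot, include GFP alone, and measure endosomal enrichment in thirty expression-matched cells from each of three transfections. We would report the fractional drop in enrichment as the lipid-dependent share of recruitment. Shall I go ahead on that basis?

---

The proposed calculation requires that R42A/R93A remove lipid binding while sparing every other route to the endosome. Degradation, unequal expression and nonspecific GFP signal could mislead, but the blot, expression matching and GFP control cover those. Overexpressed MT1-MMP could alter the compartment, although it would do so for both constructs.

The marker raises a harder problem, however. MT1-MMP has a cytoplasmic tail, displayed abundantly on the very membranes being scored, and TKS5 is an adaptor that works in the same invasion machinery. From general knowledge, PX domains can bind proteins as well as lipids, and their conserved arginines can support local structure. If this domain also contacts the tail or an associated protein, the mutation might weaken both interactions while leaving a perfectly normal band on the blot. That is a risk, not an established property of this mutant, but none of the planned controls would detect it. A 90% drop could then be reported as lipid dependence when much of it reflected a lost protein contact.

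A second PX mutant would cost a week and carry similar ambiguity. Deleting the protease tail would disturb its trafficking. Removing the lipid acutely avoids both objections, because TKS5 stays intact and no cloning is needed. The known ligands of this domain include PI3P and PI(3,4)P2, and endosomal PI3P comes largely from VPS34, which can be inhibited within an hour. That test is narrower, since any remaining recruitment could still depend on another phosphoinositide.

Even a clean drop would not be an additive share. If lipid and protein contacts cooperate, removing either could abolish nearly all recruitment.

The decision, held with fair confidence, is to use the session with a changed main comparison: wild-type TKS5 after brief treatment with a selective VPS34 inhibitor, such as SAR405, versus vehicle, with the mutant imaged alongside. Parallel wells should show loss of endosomal EEA1 or an available PI3P probe to confirm depletion. The revision should report the reduction in enrichment after PI3P depletion, and describe the mutant result separately as dependence on an intact PX domain.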